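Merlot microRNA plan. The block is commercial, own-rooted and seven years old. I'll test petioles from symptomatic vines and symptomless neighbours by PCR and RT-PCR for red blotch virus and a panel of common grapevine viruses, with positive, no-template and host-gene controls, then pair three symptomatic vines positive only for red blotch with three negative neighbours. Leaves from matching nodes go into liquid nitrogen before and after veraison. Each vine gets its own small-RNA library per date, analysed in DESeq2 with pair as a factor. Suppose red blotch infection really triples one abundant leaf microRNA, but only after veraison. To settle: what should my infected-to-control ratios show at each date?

The step most likely to treat your two groups differently is extraction. Reddened Merlot leaves are rich in phenolics, which can bind RNA once the tissue thaws and carry over to inhibit adapter ligation. Liquid nitrogen only postpones that chemistry. However, a general loss of yield is absorbed by normalisation, so erasing a threefold change would require losing about two thirds of this particular microRNA relative to the others. That is unlikely with clean RNA from a CTAB/PVP-type extraction that retains small RNAs. The ligases also favour certain sequences, but that preference applies to the same microRNA in both groups and largely cancels.

Infection also changes what fills the library. Virus-derived small RNAs take up reads, and an abundant microRNA that triples takes up more. If it began at 20% of reads, scaling by totals would show only about a 2.1-fold rise. DESeq2's median-of-ratios normalisation avoids this provided most features are unchanged, so estimate size factors from a broad set of host small RNAs, excluding viral reads.

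Finally, PCR could miss an off-panel virus or an early red blotch infection in a control. One fully responding control among three would pull the ratio down to roughly two, but a vine that is both symptomless and petiole-negative is unlikely to be responding fully. Another virus would have to track red blotch across pairs and affect this same microRNA. Neither is likely to change the result, and your small-RNA reads offer a second check for both.

Your infected-to-control ratios should therefore be about 1 before veraison and about 3 afterwards, or log2 fold changes near 0 and 1.6, with individual pairs scattered around those values. Any ripening change shared by both groups cancels within each date. An infection-by-date interaction, also near 1.6 on the log2 scale, tests the late onset directly.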